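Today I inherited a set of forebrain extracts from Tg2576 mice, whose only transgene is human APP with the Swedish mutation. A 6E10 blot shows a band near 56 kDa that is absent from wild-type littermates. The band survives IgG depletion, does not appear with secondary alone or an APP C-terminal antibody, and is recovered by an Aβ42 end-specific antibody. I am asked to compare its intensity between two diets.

A band of this size would give me pause in mice carrying human tau as well as APP. Tau-only brain can produce a 6E10 signal near 55 kDa, possibly through cross-reaction, and such models need a tau-only control lane. These animals have no human tau, so that lane is unnecessary. Wild-type littermates are the right negative control, and the other checks support an Aβ-containing species. I will measure the band within the linear range, normalise to total protein and compare the diets, treating each mouse as one replicate.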